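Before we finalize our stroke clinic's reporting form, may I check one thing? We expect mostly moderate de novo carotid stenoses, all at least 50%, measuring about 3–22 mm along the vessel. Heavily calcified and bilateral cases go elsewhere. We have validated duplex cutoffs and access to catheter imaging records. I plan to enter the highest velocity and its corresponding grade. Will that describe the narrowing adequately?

Write down each lesion's total length too, but let your validated cutoffs set the grade. Longer stenoses can produce slightly higher velocities and look tighter than they are, for reasons that remain unsettled. Findings vary between labs, so check yours by regressing log peak-systolic velocity on log length and log independently measured lumen area. A correction requires a clearly positive length coefficient, improved grading in held-out patients, and duplex lengths that match angiography. Without that evidence, never downgrade a long lesion, and settle borderline cases with other imaging.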